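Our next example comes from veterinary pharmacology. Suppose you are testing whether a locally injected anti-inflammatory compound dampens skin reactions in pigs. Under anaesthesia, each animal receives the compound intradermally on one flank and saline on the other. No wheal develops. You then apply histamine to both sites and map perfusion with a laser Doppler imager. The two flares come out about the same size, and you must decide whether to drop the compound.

Each of those images records the response to two events, the injection and the histamine. A needle, a vehicle or a drug can increase blood flow with no wheal and no itch. In a human forearm, think of 3 cm² for 100 µl of saline, and double that with 1 mg furosemide. So your compound's own flare might be hiding a real inhibition. Those numbers do not transfer to pigs, and even human findings are mixed, so test it in your animals.

Give each pig four well-separated sites, with compound and equal-volume saline each tested with and without histamine. Scan before injecting, once a minute for ten minutes, and then at matching times through the challenge. At every site, measure the connected area lying more than two standard deviations above its baseline mean.

Look first at compound minus saline without histamine. That is the background you missed. Now subtract it from compound minus saline with histamine. A negative answer suggests inhibition, but be careful, because overlapping flares can also add up to less than their sum.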